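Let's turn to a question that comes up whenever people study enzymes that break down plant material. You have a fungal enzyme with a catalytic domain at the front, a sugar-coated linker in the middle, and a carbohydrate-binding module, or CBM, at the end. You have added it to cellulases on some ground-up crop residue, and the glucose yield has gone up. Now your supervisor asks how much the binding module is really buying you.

You will be tempted to snip off the module and compare. But look at what is left dangling. That glycosylated linker can make the enzyme worse than having no tail at all, and you would count the damage as evidence for the CBM. You could be off severalfold. Perhaps the linker sticks where it shouldn't, although that is unproven.

So make three proteins in one host: whole, tailed and bare. Give the bare domain a few spare residues after its last helix, or you may lose stability. Measure where each one melts, and stay well below that.

Now hold the cellulases constant, vary each protein's molar dose at least a hundredfold, and read off the doses that release equal glucose in equal time. Bare divided by whole tells you what module and linker buy together. Tailed divided by bare tells you what the dangling linker costs. If that second number is clearly above one, show both, but make the first your answer.

Labs disagree about how general this is, so run the comparison under your own conditions.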